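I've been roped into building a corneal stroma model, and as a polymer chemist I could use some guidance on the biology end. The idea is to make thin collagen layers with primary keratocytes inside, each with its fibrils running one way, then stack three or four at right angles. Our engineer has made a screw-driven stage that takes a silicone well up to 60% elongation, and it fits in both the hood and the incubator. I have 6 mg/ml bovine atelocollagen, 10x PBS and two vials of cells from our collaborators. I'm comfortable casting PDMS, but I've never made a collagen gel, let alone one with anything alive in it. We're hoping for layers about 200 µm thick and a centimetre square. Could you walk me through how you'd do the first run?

Do the first run without cells, because atelocollagen sets slowly and softly and you need its timing. I'd cast it in a prestretched well and release while it's still partly liquid. Short fibrils can then turn perpendicular to the stretch, whereas a set network buckles.

- Coat the well overnight with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for grip. Sterilize with 70% ethanol and rinse.
- On ice, using sterile solutions, mix 667 µl collagen with 90 µl 10x PBS. Bring to pH 7.4 with 0.1 M NaOH, then to 900 µl with water, avoiding bubbles.
- Add 100 µl medium, giving 4 mg/ml. In live runs, this carries about 200,000 cells.
- Stretch 50% and dispense 20 µl per square centimetre of relaxed area, spreading it to the edges.
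- Keep humid at 37°C and release as fibrils appear, trying several times around the first clouding. Let it finish setting, roughly 60 to 90 minutes in all, then cover with warm medium.
- Check alignment between crossed polarizers or by confocal reflectance, and adopt the earliest release that aligns well.

Layers this thin tear easily, so build the stack on a filter-paper carrier frame, marking each direction and setting a few microlitres of collagen between layers. If they won't lift, coat only the well's ends. If they're too weak, switch to telocollagen and retime the release, as it sets faster.

Have your collaborators expand one vial and freeze stocks. Serum turns keratocytes into contractile fibroblasts, so culture the stacks in serum-free DMEM/F12 with insulin-transferrin-selenium and 0.5 mM ascorbate-2-phosphate, and run a live/dead stain the next day. Whether release causes delayed death in keratocytes is uncertain, so repeat on day 3 against an unstretched gel.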